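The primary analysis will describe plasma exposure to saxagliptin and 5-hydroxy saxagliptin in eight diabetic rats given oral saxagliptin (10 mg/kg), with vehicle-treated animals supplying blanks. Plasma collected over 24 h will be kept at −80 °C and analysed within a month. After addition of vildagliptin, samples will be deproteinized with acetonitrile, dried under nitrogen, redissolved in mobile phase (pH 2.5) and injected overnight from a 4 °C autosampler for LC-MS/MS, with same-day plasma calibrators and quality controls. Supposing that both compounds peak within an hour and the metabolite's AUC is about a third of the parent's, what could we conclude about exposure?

My first question is whether the compounds survive until injection. Saxagliptin has a free amine that can attack its own nitrile to form a cyclic amidine, and the hydroxylated metabolite retains those groups. That reaction is favoured by warmth and neutral to alkaline conditions. A month at −80 °C should allow very little of it, and overnight at pH 2.5 and 4 °C the amine is protonated and unreactive. Thawing and drying offer more opportunity, but they are brief, and the plasma calibrators undergo the same extraction, so shared losses largely cancel.

Same-day calibrators would not reveal losses during collection or storage. Still, I would need a loss of tens of percent to alter the exposure picture, and a strongly selective loss to overturn the ratio. Even losing 20% of the metabolite alone would mean a true ratio of about 0.42 instead of 0.33. With promptly chilled samples, I would expect considerably less, and quality controls stored alongside them could document that.

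I also wonder whether vildagliptin tracks both analytes, since it may elute under different ion suppression. However, each compound is read against its own plasma calibration curve, so consistent differences in recovery or response are accounted for. Only substantial differences between plasma samples would distort the result, and nothing here suggests those.

I would therefore take the measurements at face value. In these diabetic rats at 10 mg/kg, saxagliptin is rapidly absorbed, its metabolite appears promptly, and the parent accounts for about three quarters of their combined exposure. Their molecular masses differ by only about 5%, so the molar ratio is also about a third. I would report Cmax, Tmax and AUC for each, without equating the ratio with the fraction of dose metabolised, because it also depends on metabolite clearance.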